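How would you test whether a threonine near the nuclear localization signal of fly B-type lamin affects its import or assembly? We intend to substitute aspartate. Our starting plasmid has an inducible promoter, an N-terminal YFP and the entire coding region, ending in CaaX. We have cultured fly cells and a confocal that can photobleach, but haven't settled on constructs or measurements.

Begin with the fact that your protein can be kept at its destination in more than one way. Whenever a parallel mechanism yields the same endpoint, disrupting the one you care about understates its role. For example, high-dose lidocaine releases a peptide from mouse nerves even without the two ion channels required at a lower dose, because another release pathway steps in.

For you, import and assembly are the mechanisms of interest, and the parallel one is the farnesyl group that joins CaaX to membranes. Mutate only the threonine, and you could write it off on the strength of a normal-looking nucleus.

This anchor can mask a defect in photobleaching recovery just as it does in rim localization. Build wild type and the aspartate mutant twice, once with CaaX untouched and once with serine replacing its cysteine. At similar expression, classify about 200 cells per construct at 24 and 48 hours as nuclear or cytoplasmic, using a 75% signal threshold, or otherwise as mixed. Bleach each compartment separately, with free YFP as a mobility reference. Compare mutant with wild type in each background before concluding that the substitution has no effect.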